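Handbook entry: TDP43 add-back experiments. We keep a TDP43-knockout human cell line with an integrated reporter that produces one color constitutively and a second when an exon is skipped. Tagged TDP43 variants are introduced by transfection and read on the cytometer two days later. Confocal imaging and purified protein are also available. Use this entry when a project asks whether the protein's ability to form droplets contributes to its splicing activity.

1. Substitute serine for the phenylalanines in the disordered C-terminal segments, and change nothing else. This prevents condensation and leaves splicing largely intact. Do not replace all aromatics around the helix: two flanking tryptophans support skipping, and losing them makes condensation look necessary.
2. Mutate those tryptophans in their own construct. It should condense yet splice poorly, separating the two properties. Their mechanism is unknown.
3. Compare foci at matched nuclear levels, because condensation depends on concentration.
4. Check purified full-length protein up to 8 micromolar, with and without RNA, which can restore slight condensation.
5. Plot each cell's skipping-to-constitutive ratio against tag intensity. Run wild type plus tail and RNA-binding deletions to calibrate partial defects.
6. Assay native targets in stable lines near physiological expression, since the reporter may overstate damage.
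7. Give a working, noncondensing mutant more weight than a failed one, because failure has many causes. Limit the claim to skipping in this line, leaving submicroscopic assemblies open. For another protein, start with its most abundant aromatic type and widen only if droplets persist.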